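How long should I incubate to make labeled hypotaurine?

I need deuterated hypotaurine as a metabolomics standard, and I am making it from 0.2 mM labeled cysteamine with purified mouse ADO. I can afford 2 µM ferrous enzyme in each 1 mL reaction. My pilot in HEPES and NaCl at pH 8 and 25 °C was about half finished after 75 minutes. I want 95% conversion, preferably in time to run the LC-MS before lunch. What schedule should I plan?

Extrapolating your pilot gives about five and a half hours, during which some of your thiol will also oxidize to disulfide. Run the reaction in 55% glycerol and you may finish in about an hour.

Concentrated glycerol raises kcat/KM for mouse ADO roughly sevenfold, apparently because it favors attachment of cysteamine to the ferrous iron through both sulfur and nitrogen. Your substrate is far below the millimolar KM, so you stand to get nearly the whole benefit. The 5% often added as a stabilizer would barely help.

In this range, the half-life is 0.693/((kcat/KM)[E]), where [E] is ferrous enzyme. A round planning value of 500 M⁻¹s⁻¹ gives about 12 minutes at 2 µM. Reaching 95% takes 4.3 half-lives, or about 50 minutes, provided that the enzyme stays active and has oxygen.

1. Combine 688 µL of 80% (v/v) glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate share the remaining 222 µL. Include glycerol from the protein stock in your total.
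2. Omit BSA, sucrose, PEG-200 and taurine, which inhibit. Try out any protective reductant or chelator before committing labeled material.
3. Mix until uniform, let the solution equilibrate with air at 25 °C, and keep it gently aerated. Oxygen enters this thick liquid slowly.
4. Add ADO, followed by freshly dissolved cysteamine.
5. Rehearse with 0.2 mM unlabeled substrate, comparing initial rates at 0, 40 and 55% glycerol alongside blanks without enzyme. Support for the effect is still narrow, so let this check decide your condition. Nothing is established above 55%.
6. Verify both the speedup and the endpoint from hypotaurine itself, as oxygen uptake can overstate yield. Dilute before LC-MS and use calibrants with matching glycerol, because it changes ionization.

Remember that the glycerol will also travel with your finished standard unless you remove it.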